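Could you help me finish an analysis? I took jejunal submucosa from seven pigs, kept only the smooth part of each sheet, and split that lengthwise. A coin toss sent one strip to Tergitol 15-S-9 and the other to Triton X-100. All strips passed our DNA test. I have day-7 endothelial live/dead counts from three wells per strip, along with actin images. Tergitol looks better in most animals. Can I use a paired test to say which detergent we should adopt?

Yes, a paired analysis suits this experiment. Lengthwise splitting causes trouble when it sends the smooth region of the submucosa to one detergent and the wrinkled region to the other. Those regions can differ enough in endothelial survival to overturn a ranking, even when both pass a DNA test. You kept only smooth tissue before splitting, so both detergents received the same kind of material, and the coin toss took care of assignment.

Go ahead as follows:

1. Average the three wells for each strip, since the pig is your replicate.
2. Take Tergitol minus Triton for each animal, and plot the seven values to check their consistency and spot any extreme one.
3. Run the paired t test with six degrees of freedom. Report the mean difference with its 95% interval, mean ± 2.45 × SD/√7.
4. See whether spreading in the actin images agrees with the counts.

If the interval lies above zero and the images agree, adopt Tergitol. State that the finding concerns endothelial culture on smooth jejunal submucosa.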